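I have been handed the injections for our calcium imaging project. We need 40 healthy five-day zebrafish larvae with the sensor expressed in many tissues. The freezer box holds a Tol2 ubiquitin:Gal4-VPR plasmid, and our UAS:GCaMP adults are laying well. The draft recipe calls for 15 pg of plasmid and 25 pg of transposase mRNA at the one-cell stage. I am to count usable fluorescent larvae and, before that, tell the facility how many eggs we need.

My egg count is 40 divided by the fraction that end up healthy and fluorescent, plus a margin. With this recipe I should expect that fraction to be near zero, because ubiquitous Gal4-VPR at this dose kills essentially everything by day five. Extra eggs would buy me only rare survivors that probably express little driver.

So I need a different driver. Most embryos tolerate QF-VPR, which has the same activation domain. That points to Gal4's DNA-binding domain as the problem, although the mechanism is unknown. I will request QF-VPR and a matching QUAS sensor.

QF-VPR also harms embryos at high doses, so I will pilot 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per dose across three clutches. Transposase alone and a frameshifted driver with transposase will tell me whether any harm comes from the protein. I will score normal, deformed and dead larvae through day five and confirm that calcium signals are detectable. Then I can give the facility a number.

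If we must keep the UAS fish, I will try heat-shock Gal4-VPR instead.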